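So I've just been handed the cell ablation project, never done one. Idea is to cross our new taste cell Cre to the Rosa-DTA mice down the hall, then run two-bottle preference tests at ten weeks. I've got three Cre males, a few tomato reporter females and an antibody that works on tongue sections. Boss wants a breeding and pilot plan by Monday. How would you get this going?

I'd start the tomato cross now, with a small DTA cross alongside it, and hold off on the big cohort until you've seen the first tomato litter. DTA kills cells that have expressed Cre at any point, and many taste genes are also active in gut, airway or testis, so you need to know what your new line hits. Before Monday, also look up your gene in embryo transcriptomes, stage by stage from the oocyte through early post-implantation development. Even an adult-specific gene can fire briefly then, which could turn the whole mouse red or kill DTA embryos. Early transcripts are only a warning, and you need the tomato cross either way.

Put one male with the tomato females and each of the others with two DTA females, ideally homozygous, so that half the pups are ablated and half are controls. Confirm that the neighbors' mice really are lox-stop-lox DTA, since DTR needs toxin injections, and that your animal protocol covers the work. Expect pups in three to four weeks, histology by two months and pilot behavior in month four.

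At about four weeks old, take three tomato-positive mice and a Cre-negative littermate and check overlap with your antibody in circumvallate and fungiform papillae. Look at palate, brain, sensory ganglia, gut and pancreas too, since losses there could alter drinking. In the DTA litters, track genotype ratios and weights, then count stained cells per bud in three mice per genotype. Add keratin 8 staining so you can still find buds once your cells are gone.

If the cells are missing and the mice are healthy, pilot six to eight per genotype at ten weeks, balanced for sex. House them singly with two water bottles for several days, then test each solution against water for 48 hours, swapping sides at 24. Use an ascending series of the relevant tastant, such as 0.03 to 1 mM quinine for bitter, plus a taste that should be spared. For sweet, use sucralose or saccharin, because mice learn to like sugar without tasting it. Record total intake as well as preference, and put bottles on an empty cage to measure drips. Budget roughly 12 per genotype for the full study.

If tomato is widespread or DTA pups are sickly or missing, switch to Rosa-iDTR for adult ablation only if the extra labeled cells are dispensable, since anything that recombined in the embryo will carry the receptor too. Otherwise, you'll need an inducible or more specific driver.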